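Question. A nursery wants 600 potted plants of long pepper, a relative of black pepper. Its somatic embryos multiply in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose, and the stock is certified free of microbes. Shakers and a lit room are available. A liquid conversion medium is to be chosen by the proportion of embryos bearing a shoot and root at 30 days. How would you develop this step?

Model answer. Bacteria carried into liquid culture are the usual fear, but this stock is certified clean. More troubling is that the choice will be made before the product faces its hardest task. An early sign can be normal while a later requirement fails, so success gets overstated. In engineered T cells, for example, a marker can stain brightly while the receptor made from the same transcript is nearly absent, for unknown reasons.

Here a visible root could win approval for a medium whose plantlets die in soil. Black pepper converts acceptably on 3% sucrose, yet only about half survive, even with a charcoal rooting passage. On 3% glucose it forms thick taproots, and about 99% survive direct potting under controlled conditions.

For long pepper this is only a suspicion, as species differ in their preferred sugar. Set up at least three flasks each of hormone-free liquid SH with 30 g/L glucose or sucrose. Score taproot thickness, branching and glassiness, harden both groups, and choose by conversion fraction multiplied by survival fraction.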